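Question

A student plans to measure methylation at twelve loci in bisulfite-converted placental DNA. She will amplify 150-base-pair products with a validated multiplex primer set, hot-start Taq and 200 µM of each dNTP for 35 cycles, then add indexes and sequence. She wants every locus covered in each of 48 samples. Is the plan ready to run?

Model answer

The obvious worry is that uracil in converted DNA stalls many proofreading polymerases, but Taq reads through it.

The generous substrate supply is a subtler question, since driving synthesis hard can lower yield when wrong products gain more than the right one. That can happen when inversion probes capture converted DNA with Stoffel fragment and Ampligase. There, correct circles compete with empty and chimeric ones, and more dNTP can give fewer inserts. The cause is unproven and labs' results are mixed, so one starts at 5–50 nM for 16 hours near 50 °C and checks insert fraction and coverage.

This student, however, is running ordinary PCR. She has no gap to fill and ligate, and exponential amplification consumes far more nucleotide than a single fill. For Taq PCR, 200 µM is the textbook concentration. She should run the plan as written.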